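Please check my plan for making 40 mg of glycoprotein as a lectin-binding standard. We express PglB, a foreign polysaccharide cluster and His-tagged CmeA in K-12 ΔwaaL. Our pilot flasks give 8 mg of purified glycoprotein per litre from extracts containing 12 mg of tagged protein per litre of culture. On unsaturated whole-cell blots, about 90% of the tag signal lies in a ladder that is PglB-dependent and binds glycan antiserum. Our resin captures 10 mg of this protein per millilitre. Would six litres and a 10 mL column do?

Yes, both are adequate. Native O-antigen genes left in a waaL-only host sometimes restrict glycosylation, and deleting wbbH through wbbL is worth trying when most carrier remains unmodified. You have measured about 90% conversion in your own cells with the proper controls, so that problem is not limiting you. Keep the strain and scale up.

At 8 mg per litre, 40 mg requires five litres. Six should provide about 48 mg, leaving a useful reserve.

Size the column for all tagged protein, because both forms bind. Six litres at 12 mg per litre gives a 72 mg load, which needs 7.2 mL of resin. A 10 mL bed will be at roughly 70% of capacity, provided you use the flow rate at which that capacity was determined.

Keep the pilot's medium, flask filling and induction conditions. Blot a harvest sample to confirm that conversion has held, and check the flow-through before discarding it. Finally, assay both protein and sugar in the pool so that the standard has a defined glycan content.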